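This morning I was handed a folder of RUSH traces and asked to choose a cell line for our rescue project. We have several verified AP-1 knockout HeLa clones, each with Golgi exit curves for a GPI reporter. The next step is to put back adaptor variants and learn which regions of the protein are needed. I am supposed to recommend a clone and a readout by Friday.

What would a dead variant look like? It could look just like a working one, because AP-1-deficient cells can drain the Golgi through apparently unsorted, microtubule-dependent tubules. With these traces as my readout, I might declare every region dispensable.

I first need a defect that can be rescued. I'll run parental cells and each clone with and without 10 µM nocodazole, starting four hours ahead of release and keeping it on. I'll verify parental export, mask all the scattered stacks, check arrival, and fit A·exp(−t/τ) + C to the falling part of two-hour traces. I want a clone whose τ relative to parental repeatedly rises in nocodazole, perhaps approaching twofold, and returns when I restore wild-type adaptor. Variants then get both conditions too.

I should also count tubules without the drug and see whether VSVG shares them. Mixing isn't well established, so I need plenty of cells.

My recommendation will say that this scores rescue of microtubule-independent export, which need not reflect each variant's contribution in untreated cells.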